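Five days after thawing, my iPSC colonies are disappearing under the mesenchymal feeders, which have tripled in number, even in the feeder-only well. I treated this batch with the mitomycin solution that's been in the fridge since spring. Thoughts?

Your feeders are still dividing, almost certainly because the mitomycin has degraded. In solution it only keeps for a week or two in the fridge.

Discard that solution as cytotoxic waste and retire the feeder batch. Treat new cells with freshly dissolved mitomycin C at 10 µg/ml for 2 to 3 hours and wash at least three times, or use irradiated feeders. Check that counts in a feeder-only well stay flat for a week before trusting future batches.

The colonies may be rescuable, so don't wait for that check. As soon as replacement feeders have attached, pick colonies onto them with 10 µM Y-27632 for 24 hours. Dividing feeders will come along, so expect to pick again next passage. If nothing recovers, thaw another vial onto verified feeders.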